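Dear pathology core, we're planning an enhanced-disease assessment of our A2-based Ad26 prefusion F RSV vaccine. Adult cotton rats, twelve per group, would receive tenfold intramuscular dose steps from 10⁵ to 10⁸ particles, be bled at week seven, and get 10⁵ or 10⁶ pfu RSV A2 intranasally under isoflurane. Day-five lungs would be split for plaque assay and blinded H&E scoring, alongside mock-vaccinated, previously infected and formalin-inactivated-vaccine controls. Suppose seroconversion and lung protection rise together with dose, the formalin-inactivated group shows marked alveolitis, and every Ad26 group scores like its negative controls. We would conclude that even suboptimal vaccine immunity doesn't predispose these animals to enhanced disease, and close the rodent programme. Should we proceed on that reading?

Enhanced disease needs two things in the same animal: vaccine-primed immunity and enough infection in the lung to provoke it. I'd therefore ask how many of these rats would actually have both.

The formalin-inactivated group shows that the model and scoring can reveal alveolitis, so an insensitive readout is not my main concern. Day five is reasonable for histology and close enough to peak replication for plaque assay. Both challenge doses should infect unprotected lungs, which the mock group will confirm.

The dose response troubles me more. Cotton rat lungs are relatively easy to protect, and A2 is matched to the vaccine, so even modest immunity may suppress replication. If seroconversion and protection rise together, low-dose animals may be infected but effectively unprimed, while high-dose animals are primed but barely infected. Both would have clean histology without testing the dangerous state. A partly protected group could simply be a mixture of those two kinds of animal.

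As a rough estimate, if the interval between priming and complete lung protection spans threefold in dose, tenfold steps could skip it or catch only a few rats. Even with no enhancement among three informative animals, the true frequency could exceed half. The higher inoculum may not help much, since a tenfold increase is small against immunity that can cut lung titres roughly a thousandfold. Seronegative rats might have primed T cells, but nothing here demonstrates that.

I wouldn't close the programme on that reading, because I see a substantial risk of false reassurance, though no evidence that the vaccine is harmful. First, pair each rat's prechallenge titre with its lung virus and histology, and base the claim on seropositive animals with clear breakthrough infection. Second, if those are scarce, add a low-to-intermediate-dose cohort challenged with a heterologous RSV B strain, with matching controls, to make breakthrough despite immunity more likely.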